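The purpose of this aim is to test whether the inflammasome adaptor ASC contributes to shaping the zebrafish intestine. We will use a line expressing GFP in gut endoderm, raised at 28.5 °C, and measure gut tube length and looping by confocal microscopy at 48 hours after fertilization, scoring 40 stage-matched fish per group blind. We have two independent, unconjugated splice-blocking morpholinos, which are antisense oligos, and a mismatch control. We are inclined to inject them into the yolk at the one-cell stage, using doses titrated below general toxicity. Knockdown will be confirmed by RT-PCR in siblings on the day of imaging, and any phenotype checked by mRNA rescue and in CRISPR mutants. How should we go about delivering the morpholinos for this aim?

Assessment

Will a morpholino placed in the yolk actually reach the gut endoderm? At the one-cell stage, the yolk is continuous with the blastomere, and cytoplasmic streaming carries injected material upward. Morpholinos are uncharged and spread readily, so the dividing cells inherit them, including those that later form endoderm. No delivery conjugate is needed, and the gut does not have to take anything up from its lumen.

Could the knockdown fade and hide a real effect? Morpholinos resist nucleases and generally work for the first two to three days. Gut looping begins a little after the first day, so both the process and the 48-hour measurement fall within that window. RT-PCR in siblings on the imaging day checks splicing when dilution is greatest. It averages over the whole embryo, but with delivery this early I see no particular reason for endoderm to escape. What about maternal ASC? Splice blockers leave already spliced messages and existing protein alone, so a negative result would speak to zygotic ASC. That is an ordinary limit of the reagent, and changing the injection route would not alter it.

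What else could produce a short or poorly looped gut? Developmental delay could, as could off-target toxicity, including p53 activation. Stage matching addresses delay, and titration reduces toxicity. Two independent oligos are unlikely to share a sequence-specific off-target effect, while the mismatch group controls for the injection itself. Any remaining artifact would also have to be rescued by ASC mRNA and reappear in CRISPR mutants, which is very unlikely. Blind scoring of 40 fish per group guards against subjective looping calls and should reveal a moderate to large change in length.

I am confident that the proposed delivery suits this aim. Inject the unconjugated morpholinos into the yolk at the one-cell stage, at the titrated doses, and go ahead as planned.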